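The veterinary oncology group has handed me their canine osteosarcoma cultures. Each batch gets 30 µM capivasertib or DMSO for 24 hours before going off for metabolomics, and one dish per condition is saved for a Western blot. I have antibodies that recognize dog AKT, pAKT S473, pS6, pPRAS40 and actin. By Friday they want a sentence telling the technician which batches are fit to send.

My instinct is to demand steady total AKT, but a day with an ATP-competitive inhibitor can deplete it, so I could end up discarding well-treated dishes. I don't know whether these dog cells lose AKT, so I will allow a drop without requiring one.

My sentence will be: "Send the batch if actin is even and both pS6/actin and pPRAS40/actin are reduced against matched DMSO, whether or not total AKT has fallen."

Three pilots will set the cutoffs and the expected direction of pAKT, which usually rises with this drug class but sometimes falls.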